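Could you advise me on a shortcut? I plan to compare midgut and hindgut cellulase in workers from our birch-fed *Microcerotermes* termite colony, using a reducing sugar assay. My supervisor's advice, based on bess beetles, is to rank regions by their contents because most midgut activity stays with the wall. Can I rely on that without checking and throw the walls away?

No, keep them. In oak-fed adult *Odontotaenius disjunctus*, emptying the midgut recovers only around a fifth of its activity, putting the combined hindgut contents ahead. That split can't be assumed in termites: in *Nasutitermes walkeri*, most midgut cellulase appears to be luminal.

Contents are still your starting point. Slit each region, collect everything inside, and extract the wood particles as well as the fluid. Assay the walls separately, verifying that the fractions together roughly match intact segments from other workers. Then order the regions by contents and give the wall values alongside.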